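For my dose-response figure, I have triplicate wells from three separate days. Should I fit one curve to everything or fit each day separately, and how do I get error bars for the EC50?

Fit each day separately, then calculate the EC50 and its error from the three daily estimates. Days are your independent replicates, so n is 3. Treating all nine wells per dose as independent usually makes the error misleadingly small.

- Fit a four-parameter logistic curve to each day's response against log concentration, normalising to that day's controls if the signal varies between days.
- Take the mean and SD of the three log10 EC50 values, because EC50 errors are roughly symmetrical on a log scale.
- Calculate the 95% confidence interval as the mean ± 4.30 × SD/√3, where 4.30 is the t value for two degrees of freedom.
- Back-transform the mean and both limits to get a geometric mean EC50 with an asymmetric interval.

For example, daily EC50s of 5, 10 and 20 nM give 10 nM, with an interval of about 1.8 to 56 nM. Wide intervals are normal with three days, and a fourth day helps much more than extra wells.

For the figure, average the triplicates within each day, then plot the mean ± SD of the three daily means with one curve for display. State in the legend that the EC50 comes from separate fits of three independent experiments, each in triplicate. A small panel showing the three EC50s with their geometric mean and interval is the clearest place for those error bars.

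If one day doesn't reach a plateau, fit the days together with a shared top, bottom or slope where justified, keeping separate EC50s. If none does, extend the dose range. A nonlinear mixed-effects model becomes worthwhile with more days or uneven data. To compare two treatments run on the same days, use a paired t test on the log EC50s.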